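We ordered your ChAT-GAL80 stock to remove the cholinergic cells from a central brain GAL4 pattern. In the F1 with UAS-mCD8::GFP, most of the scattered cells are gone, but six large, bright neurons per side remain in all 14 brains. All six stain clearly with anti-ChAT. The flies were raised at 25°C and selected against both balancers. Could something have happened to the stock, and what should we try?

The stock is very likely fine, since it cleared most of the cells. My best bet is that these large, bright cells make more GAL4 than one copy of GAL80 can repress. GAL80 works by binding GAL4, so strongly driven cells can escape while their neighbours go dark. Anti-ChAT staining shows that the six are cholinergic, but not that they make enough GAL80.

The other good possibility is that the GAL80 isn't expressed in those six. The common ChAT-GAL80 uses a 3.3 kb promoter fragment that misses some cholinergic neurons, which would also explain the same survivors in every brain.

To tell the two apart, image siblings with and without GAL80 at identical, unsaturated settings. Clear dimming points to dose. Unchanged brightness suggests a gap in coverage, though a very strong driver can mask partial repression, so try two copies of GAL80 either way and image both cell bodies and projections. Include some flies aged 10 to 14 days, because mCD8::GFP made before GAL80 came on can linger and should fade with age.

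If two copies aren't enough, drive GAL80 from the endogenous ChAT locus. A ChAT T2A-LexA knock-in with LexAop-GAL80 follows native expression more faithfully and amplifies the GAL80, so it tackles both main causes. I'd order those now, and first check with a LexAop reporter that the six are labelled.

If they still persist, use split-GAL4 with a hemidriver for the transmitter of the cells you want to keep. Before any behavioural work, confirm suppression with your actual effector, since it may act at levels where GFP is barely visible. Until then, count the six among the cells you are manipulating.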